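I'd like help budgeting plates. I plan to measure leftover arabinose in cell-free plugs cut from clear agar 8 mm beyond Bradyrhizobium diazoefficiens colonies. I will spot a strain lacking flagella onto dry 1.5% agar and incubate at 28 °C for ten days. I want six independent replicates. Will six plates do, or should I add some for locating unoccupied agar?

You are treating clear agar as empty, which can go wrong when a rule about visibility is carried from one medium into another. Around swimming colonies of this species in soft agar, a broth-based extrapolation can fall 100-fold short. Clear agar 4 mm out holds about 10⁷ CFU/ml, probably because haze conceals cells and some swim ahead.

That error needs cells to have travelled out through the gel. Yours have no flagella, and 1.5% agar is too dense to swim through anyway. They stay in a surface colony whose boundary you can see.

Six plates will do, each inoculated from an independent culture. Measure 8 mm from the visible edge, cut your plugs as usual, and treat each plate as one replicate. You need none for mapping.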